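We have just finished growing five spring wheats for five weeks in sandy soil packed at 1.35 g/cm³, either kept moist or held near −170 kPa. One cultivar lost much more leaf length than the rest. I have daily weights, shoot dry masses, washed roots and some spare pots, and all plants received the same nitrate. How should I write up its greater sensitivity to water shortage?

That conclusion could blame water for stunting caused by hard soil. Moderate drying can triple the strength of loose, sandy soil to around 1 MPa, and 0.75 MPa shortens wheat leaves and reduces tillering even with plentiful water.

First, probe your spare pots at several water contents with a 2 mm, 30° cone, measuring matric potential too. Convert your daily weights into histories of both stresses.

Next, measure root diameters. Thickening in dry pots suggests impedance. Regress final daily transpiration on shoot mass and root length density, then add treatment. A small improvement hints that water supply was secondary, although size also responds to treatment.

Most importantly, grow all five in sand columns standing in nutrient solution, with the water table 30 cm down. Apply 17 kg on a 14 cm disc, giving controls foam dummies. Matching stressed-to-control leaf length ratios and rankings across the two systems would indirectly support impedance.

Until then, write that the cultivar is sensitive to moderate soil drying, quite possibly through hardening, and that sensitivity to water shortage remains unproven.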